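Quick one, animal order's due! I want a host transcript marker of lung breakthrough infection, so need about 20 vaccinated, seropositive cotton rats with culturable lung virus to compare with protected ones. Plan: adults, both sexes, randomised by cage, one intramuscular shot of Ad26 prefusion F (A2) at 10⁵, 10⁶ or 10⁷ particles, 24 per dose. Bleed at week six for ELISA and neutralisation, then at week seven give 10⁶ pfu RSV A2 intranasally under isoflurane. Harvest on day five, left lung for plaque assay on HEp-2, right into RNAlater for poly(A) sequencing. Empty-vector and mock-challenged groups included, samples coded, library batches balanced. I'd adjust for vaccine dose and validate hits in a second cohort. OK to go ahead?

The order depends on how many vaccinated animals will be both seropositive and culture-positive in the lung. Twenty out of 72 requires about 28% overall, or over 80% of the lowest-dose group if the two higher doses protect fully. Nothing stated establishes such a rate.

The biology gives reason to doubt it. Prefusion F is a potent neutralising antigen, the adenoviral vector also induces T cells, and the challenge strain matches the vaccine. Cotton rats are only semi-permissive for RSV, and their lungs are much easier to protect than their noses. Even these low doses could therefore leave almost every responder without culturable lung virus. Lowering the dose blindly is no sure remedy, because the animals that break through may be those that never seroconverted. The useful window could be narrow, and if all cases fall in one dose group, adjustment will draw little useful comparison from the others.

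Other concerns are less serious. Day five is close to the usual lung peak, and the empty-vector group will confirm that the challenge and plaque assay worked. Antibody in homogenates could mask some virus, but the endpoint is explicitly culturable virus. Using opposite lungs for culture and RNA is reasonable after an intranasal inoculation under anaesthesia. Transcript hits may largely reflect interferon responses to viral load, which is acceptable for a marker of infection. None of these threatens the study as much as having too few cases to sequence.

What, then, would widen the gap between seroconversion and lung protection? Vaccine dose moves both together. If nearly any detectable response controls A2, titration will yield seronegative infected animals and seropositive protected ones, with almost nothing between, and buying more animals will barely help. The planned 10⁶ pfu is already a heavy challenge, and it offers no assurance against well-matched immunity.

The strain match can be changed independently of seroconversion. A subgroup B virus leaves prechallenge titres untouched but should be somewhat harder for an A2-induced response to control. Because F is largely shared between subgroups, that advantage is likely to matter only in weak responders. The higher vaccine doses would probably still cross-protect, so animals belong near the edge of seroconversion.

The order should therefore be revised in two ways. Challenge with an ordinary subgroup B strain at the usual 10⁵ pfu, and concentrate vaccination at a few times 10⁵ particles, piloting closely spaced doses to find one where most but not all animals seroconvert. The yield is uncertain until that pilot is read, and it should set the main order. If, for example, 40% are seropositive with culturable virus, obtaining 20 takes about 50 animals plus a margin.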